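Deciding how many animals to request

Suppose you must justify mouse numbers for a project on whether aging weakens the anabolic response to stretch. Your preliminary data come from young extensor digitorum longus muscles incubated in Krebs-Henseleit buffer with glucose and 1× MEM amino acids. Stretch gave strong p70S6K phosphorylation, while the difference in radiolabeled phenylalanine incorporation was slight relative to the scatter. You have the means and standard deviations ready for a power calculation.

Required sample size scales roughly with variance divided by the squared effect, so halving the effect quadruples the animals. Here the effect is suspect. Supplemented Krebs-Henseleit buffer can let stretch activate mTOR with no measurable gain in synthesis. You could budget for an enormous colony and still have almost no response for aging to weaken. The strong phosphorylation offers no protection against this.

Base the calculation on a new pilot in high-glucose DMEM (25 mM glucose), which supports both responses. Use the complete medium, since nobody has identified the component that matters. This advice rests on one laboratory's work and does not exclude a small effect in buffer, so your pilot must itself show increased incorporation.

Set muscles to optimal length, near 13.5 mN passive tension, at 37 °C with 95% O₂/5% CO₂. Allow 30 minutes of preincubation and exchange the DMEM half-hourly. Give 90 minutes of intermittent 15% stretch while controls stay at optimal length. For the closing half hour, bring phenylalanine from 0.4 to 2.7 mM, include 10 µCi/mL ³H-phenylalanine, and reserve some medium.

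After three ice-cold PBS rinses, homogenize in 10% trichloroacetic acid. Wash the precipitate five or more times and solubilize it for an hour in 0.15 M NaOH at 55 °C. Divide cpm per mg protein by the product of medium cpm per nmol phenylalanine and labeling hours.

Repeat the signaling controls in DMEM too. The responses of p70S6K Thr389 and 4E-BP1 Ser64 should vanish with 150 nM rapamycin, judged against rapamycin-treated resting muscles. Show total 4E-BP1 on its own, as it can fall.

Now decide what fraction of the young response would be a meaningful loss with age. Use that difference and the new variance to power the age-by-stretch interaction, allowing for the possibility that old muscles vary more.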